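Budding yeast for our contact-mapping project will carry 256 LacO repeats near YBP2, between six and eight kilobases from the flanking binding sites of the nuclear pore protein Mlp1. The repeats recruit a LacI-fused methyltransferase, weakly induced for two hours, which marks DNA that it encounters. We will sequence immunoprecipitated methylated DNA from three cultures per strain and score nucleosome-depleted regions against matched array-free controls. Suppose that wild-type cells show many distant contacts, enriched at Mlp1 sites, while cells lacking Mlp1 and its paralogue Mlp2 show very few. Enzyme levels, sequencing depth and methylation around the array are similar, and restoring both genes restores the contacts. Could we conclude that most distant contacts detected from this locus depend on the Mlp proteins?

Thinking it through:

A methyl mark records that the enzyme reached a stretch of DNA, so could the distant marks come from enzyme that never sat on the array? Some LacI fusion will diffuse freely and favour open DNA, which may well include Mlp1 sites. But it does that in the matched array-free cells too, so the comparison removes it. Enzyme held on the array would, if anything, shrink the free pool and lower that background.

Could the mutant keep its contacts while losing the record of them? That would happen if it made less enzyme, loaded the array poorly or yielded fewer methylated fragments for sequencing. Similar enzyme levels and depth argue against this, and similar methylation around the array shows that tethering, marking and immunoprecipitation all still work. Distant targets might become less accessible, but nucleosome-depleted regions would have to close on a sweeping scale to erase most of the signal, and that would show in the array-free controls. With three cultures per strain, chance is also a poor explanation for a fall from many contacts to very few.

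What about the array itself? It adds roughly ten kilobases of protein-coated DNA, which could alter how the locus behaves. However, the flanking Mlp1 sites lie six to eight kilobases away and remain intact, and the same array is present in wild-type, mutant and restored cells. It cannot by itself create the difference, and the claim concerns contacts detected from this tagged locus.

Then I wonder what else changes when both genes go. An unrelated mutation would persist after restoration, yet the contacts return. Altered RNA export or nuclear organisation could lie between the deletion and the lost contacts, but an indirect dependence is still a dependence, and nobody is claiming that the proteins physically bridge the sites.

So yes, given those results, I would conclude with good confidence that most distant contacts detected from this locus depend on the Mlp proteins.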